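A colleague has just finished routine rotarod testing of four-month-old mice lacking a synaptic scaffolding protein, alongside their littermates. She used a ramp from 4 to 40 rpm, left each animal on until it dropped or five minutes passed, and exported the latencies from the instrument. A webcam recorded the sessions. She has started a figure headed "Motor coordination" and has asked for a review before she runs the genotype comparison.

Go back to the videos and split every trial at the moment the mouse first completes a full turn while clinging to the rod. The exported latency includes both keeping pace and staying on afterward, so a knockout that walks normally but lets go readily would look uncoordinated. Simply substituting the first turn as the endpoint could make that real phenotype vanish. Fortunately, the mice were left on, so both phases can be recovered.

1. For each trial, enter the time of that first passive turn, the number of passive turns, and the time of the fall or the 300-second limit. Label trials that had no turn or hit the limit.
2. Take walking time as the time to the first turn, or the whole trial if none occurred. Subtract it from total time to get remaining time, which includes any walking the mouse resumed.
3. Model total, walking and remaining time, plus turn counts, by genotype and sex, treating trials as repeated measures. If remaining time is often zero, obtain confidence intervals by resampling whole mice with all their trials.
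4. Locate the gap. The genotype differences in mean walking and remaining time sum to the overall difference.

The figure heading is reasonable if the knockouts lose their time during walking. If they walk about as long, turn less and drop sooner, describe a possible reduction in the ability or motivation to hold on. Call walking unaffected only if its interval rules out a deficit that would matter. Compare body weights, because heavy animals may cling poorly, and obtain grip or wire-hang data before writing "weakness."

Assess learning separately, as improvement over trials, and add a faster ramp if many runs lasted the full five minutes. Should the footage show hardly any turns, the exported latencies will serve as they are.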